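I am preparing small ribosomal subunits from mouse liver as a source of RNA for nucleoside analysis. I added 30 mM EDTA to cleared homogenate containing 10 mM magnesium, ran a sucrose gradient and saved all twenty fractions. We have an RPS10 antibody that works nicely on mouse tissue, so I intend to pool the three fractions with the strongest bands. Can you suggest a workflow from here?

Pooling by those bands could give you released protein and hardly any small subunits. In human lysate, this much EDTA appears to remove virtually all RPS10, leaving it atop the gradient. Some RPLP0 leaves the large subunit as well. Mouse liver may differ, so check directly.

Run RNA from each fraction on a gel, and pool those rich in intact 18S with little 28S. Then blot the whole gradient beside input, comparing it with an untreated run. Use an antibody to guide future pooling only if its signal follows 18S after treatment.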